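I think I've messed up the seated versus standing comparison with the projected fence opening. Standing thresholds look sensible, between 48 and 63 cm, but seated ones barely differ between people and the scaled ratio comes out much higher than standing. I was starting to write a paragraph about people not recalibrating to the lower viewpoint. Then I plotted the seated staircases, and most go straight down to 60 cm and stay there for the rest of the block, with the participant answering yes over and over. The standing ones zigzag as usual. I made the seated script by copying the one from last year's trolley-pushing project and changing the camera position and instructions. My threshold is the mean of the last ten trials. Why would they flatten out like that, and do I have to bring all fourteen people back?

My best bet is that the trolley script has a minimum opening of 60 cm. Repeated yes responses should keep narrowing the gap, so the staircase has probably hit a floor. Averaging the last ten trials then returns about 60 for nearly everyone, and dividing by the lower seated eye height inflates the ratio. Hold off on the recalibration paragraph.

1. Compare the two scripts, looking for a minimum width, clamp or fixed list of widths. Check the step sizes and camera height too.
2. Run the seated version yourself, always answering yes. Sticking at 60 confirms the floor.
3. Lower the minimum to about 20 cm, match the standing staircase settings, and check that the projected widths are correct.
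4. In both conditions, average the last six to eight reversals and flag runs that hit a limit.

You will need to retest everyone who reached the floor, since their data only show that their threshold is at or below about 60 cm. Keeping just the others would select for high thresholds. As most are affected, I'd invite all fourteen back and run both postures in counterbalanced order, so that posture isn't confounded with session. If some can't return, recruit replacements for both conditions. Your existing standing data remain usable and will give you a test-retest check.

At the end of the retest, have people set a line to their perceived eye level in each posture's scene, since it can differ from camera height. Report the ratio using that height above the depicted ground alongside the geometric one.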